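Near pH 3.7, certain dyes on DNA begin to flash, letting microscopists locate single molecules. But move a fixed nucleus abruptly into that acid and it shrinks substantially, so its DNA seems more densely packed than it was. Nobody knows why. What carries over is that a step taken to enable a measurement can change its answer. Let's try that on a biochemical problem.

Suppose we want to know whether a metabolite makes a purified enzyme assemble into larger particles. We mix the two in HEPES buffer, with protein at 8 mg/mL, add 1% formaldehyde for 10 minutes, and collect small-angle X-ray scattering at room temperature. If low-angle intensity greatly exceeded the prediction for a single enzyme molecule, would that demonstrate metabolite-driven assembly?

Notice that we only ever see the specimen after processing. Soft material can shift while it is being locked down, and the detector cannot say when a structure arose. Our enzyme stands where the nucleus stood, and formaldehyde where the acid did. I'm claiming no common mechanism, and the nucleus wouldn't tell you the direction. It is a separate fact that proteins treated this way tend to read too large. We might credit the metabolite with the fixative's work.

So remember that 1% formaldehyde, ordinary as it is for cells, can aggregate purified proteins and disrupt their assemblies within 10 minutes. BS³ at 1-10 mM leaves scattering virtually untouched for up to an hour. Begin with 1 mM for 30 minutes, quenching with 20-50 mM Tris. Where formaldehyde is unavoidable, use 0.1% and stop by 20 minutes. Then record curves with and without metabolite, and require each cross-linked sample to match its unlinked counterpart.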